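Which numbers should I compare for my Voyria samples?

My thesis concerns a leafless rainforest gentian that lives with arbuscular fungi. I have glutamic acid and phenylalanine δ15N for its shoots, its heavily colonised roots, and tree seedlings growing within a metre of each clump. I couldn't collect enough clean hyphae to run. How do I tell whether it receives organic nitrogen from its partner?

Best answer: Take one amino acid at a time and work out shoot minus local seedling mean, then shoot minus root. You have support if both are convincingly heavier than in the seedlings and phenylalanine leads in the root comparison.

Resist subtracting phenylalanine from glutamic acid. Such plants roughly retain their fungus's glutamic acid value but can add 10–20‰ to phenylalanine, making that difference deceptively ordinary. This range is tentative, and roots only approximate fungus, so see whether the pattern repeats across clumps and agrees with bulk isotope values.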